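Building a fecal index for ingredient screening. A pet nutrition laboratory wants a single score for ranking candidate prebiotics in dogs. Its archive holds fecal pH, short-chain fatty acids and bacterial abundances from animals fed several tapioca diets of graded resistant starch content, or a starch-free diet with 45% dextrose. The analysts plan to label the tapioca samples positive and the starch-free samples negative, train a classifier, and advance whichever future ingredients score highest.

A classifier learns whatever separates its training groups, and here that may be diarrhea. Feeding so much dextrose can loosen stools severely, probably through an osmotic effect, while elevating pH, reducing fatty acids and changing many taxa. The index could then pass cross-validation yet reward any ingredient that merely leaves stools formed.

The labels therefore need a clinical audit before training. Because outcomes have varied from one laboratory to another, each archive needs its own.

1. Link every sample to stool score, dry matter, intake and weight change. Desirable scores are 3.5–4 on a five-point scale running from liquid to hard.
2. Set aside any diet that caused diarrhea, recording illness as the likely basis of its signature. Moisture correction does not make those samples suitable negatives.
3. Compare all remaining diets in pairs, and train only if they differ reproducibly with assayed resistant starch. Do not automatically reward diversity, which diarrhea can increase.

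Little signal may remain, as well-tolerated foods with low resistant starch can differ fourfold yet give nearly identical acid totals and microbiota. Such an archive cannot support the index, although resistant starch may still be useful under other conditions.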